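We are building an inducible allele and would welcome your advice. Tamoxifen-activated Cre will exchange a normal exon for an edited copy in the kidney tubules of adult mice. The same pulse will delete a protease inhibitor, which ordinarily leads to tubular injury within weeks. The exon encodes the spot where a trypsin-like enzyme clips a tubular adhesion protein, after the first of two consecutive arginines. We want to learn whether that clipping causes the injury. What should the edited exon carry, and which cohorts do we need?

Put glutamine in place of the first arginine and retain the second. Eliminating both seems safer, but it can amount to an inducible knockout of your adhesion protein for very little extra resistance. Switching in adulthood does not avoid this, because damage from the allele would begin alongside the injury you are studying.

Your most important cohorts keep the inhibitor. Give the same tamoxifen course to Cre-only controls, homozygous exon-switch mice, and mice with tubular deletion of either the substrate or the protease. Follow survival, kidney histology and a quantitative measure of tubular function. Reject the allele if it behaves like substrate deletion, however normal its expression, position and dimerization appear. If it behaves like protease deletion, tubules probably require some clipping. Use this time course to schedule the rescue readout ahead of any defects from the allele.

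Next, confirm efficient exchange in inhibitor-deleted tubules, allow the old protein to turn over, and blot for fragments. Substantial clipping of the edited protein is your reason to change the second arginine.

The single change is a starting point drawn from one protein, and it may still impair yours.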